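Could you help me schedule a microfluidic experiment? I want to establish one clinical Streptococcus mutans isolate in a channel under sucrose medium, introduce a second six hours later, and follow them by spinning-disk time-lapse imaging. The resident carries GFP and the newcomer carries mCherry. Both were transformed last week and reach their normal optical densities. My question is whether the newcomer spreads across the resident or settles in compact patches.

Start with single-strain channels, because patches could come from the newcomer's construct. An mCherry construct can aggregate some isolates and spare others, which optical density won't reveal. Evidence is limited, so check under your own flow conditions.

Make a red resident and a green newcomer too. Run all four strains and both unlabeled parents separately, three times, and compare counterstained endpoint stacks for coverage, clump size and thickness. Drop any version that consistently differs from its parent. Then run your sequential inoculation with a surviving green and red pair, using both assignments if all four pass.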